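An RNA that folds its docking sequence out of reach can't grip a tether. In Capture-SELEX, which collects tethered RNAs when a small molecule releases them, it washes away beforehand, even if it is the best switch in the library. Selecting on a column that carries the small molecule can recover it.

What is general here is that you only find the members that pass your method's entry test.

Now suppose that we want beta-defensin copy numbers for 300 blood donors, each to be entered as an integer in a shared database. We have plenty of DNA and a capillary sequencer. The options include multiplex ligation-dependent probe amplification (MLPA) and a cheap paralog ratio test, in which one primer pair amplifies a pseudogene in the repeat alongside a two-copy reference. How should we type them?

The cheap option recognises every copy in just one way. Anything lacking that handle goes missing, and goes missing again when you repeat the experiment. Our primers are the tether, and a copy with a variant under a primer is the badly folded RNA. Pseudogenes collect such variants, and stringent annealing can exclude that copy altogether.

Unlike an RNA pool, though, the result carries a reassuring look of exactness. A donor with four copies lands squarely among the threes, every time, because the test counts only amplifiable copies.

So choose MLPA, or about three ratio tests with non-overlapping primer sites and different references, preferably in functional genes. Include the beautifully clustered samples, and investigate any that read one lower in one assay before averaging. If you can afford only the single test, enter “3 detected, 4 not excluded” until independent markers confirm it.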